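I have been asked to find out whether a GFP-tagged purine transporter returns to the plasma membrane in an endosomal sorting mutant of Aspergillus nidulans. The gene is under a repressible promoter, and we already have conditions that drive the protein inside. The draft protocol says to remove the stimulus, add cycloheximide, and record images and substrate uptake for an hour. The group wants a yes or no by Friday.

A quick "no" could blame the fungus for something the drug did. Cycloheximide prevents detectable Fur4 recycling in a budding yeast sorting mutant that otherwise recycles well. That may not extend to my transporter, so I need to test it. I will repress the promoter, chase, measure starting uptake and drive internalization. Then I will remove the stimulus and split the culture, with and without cycloheximide, keeping both repressed. The untreated half answers the question, through surface fluorescence and percent of starting uptake regained. Recovery there alone would mean the drug blocks this cargo too.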